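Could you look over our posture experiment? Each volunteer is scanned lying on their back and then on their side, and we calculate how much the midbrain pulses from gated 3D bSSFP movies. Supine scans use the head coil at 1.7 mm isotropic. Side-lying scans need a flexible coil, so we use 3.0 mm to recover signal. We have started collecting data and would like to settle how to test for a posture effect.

Normally you would match matrix and smoothing, then run a paired test, but pairing cannot separate posture from voxel size. Phase-based optical flow derives movement from brightness variations, so coarse sampling need not dilute it. Past roughly 1.8 mm, readings can actually grow.

Acquire both postures at 1.7 mm with the flexible coil, scanning longer if necessary, and test those pairs. Set aside the 3.0 mm data, since the limited evidence justifies no numerical adjustment. To gauge their bias, repeat both resolutions in one supine volunteer and compare the discrepancy with run-to-run variation.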